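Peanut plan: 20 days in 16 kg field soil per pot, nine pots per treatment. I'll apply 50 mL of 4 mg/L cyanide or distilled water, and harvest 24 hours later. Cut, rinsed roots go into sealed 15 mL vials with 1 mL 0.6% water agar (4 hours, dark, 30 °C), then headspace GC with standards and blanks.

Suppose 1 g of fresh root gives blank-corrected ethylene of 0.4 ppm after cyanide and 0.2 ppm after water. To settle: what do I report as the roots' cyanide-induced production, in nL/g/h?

Converting concentration to production requires the actual gas volume. Subtracting 1 mL of agar and roughly 1 mL of root from the vial leaves 13 mL. Since 1 ppm is 1 nL/mL, the cyanide vial holds 5.2 nL of ethylene and the control holds 2.6 nL.

The vial materials could add or remove ethylene. Agar and rubber closures can release traces, but blanks with the same agar, closure and incubation remove that contribution. With a water-to-gas partition ratio near 0.1, agar and tissue retain only about 1–2% of the gas. Carried-over cyanide is an implausible chemical source, since just 0.2 mg entered the soil a day earlier and the roots were rinsed. Its counterion is negligible in 16 kg of soil, and the water control matches the wetting.

Cutting and rinsing induce wound ethylene within four hours, and this may be a substantial part of both readings. However, both groups receive the same handling, so the shared contribution subtracts out. Handling alone would need to at least double the wound output in one group to explain the difference. Any cyanide effect on the wound response remains a treatment effect, although it makes the result specific to excised roots.

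Sealing also lets respiration consume oxygen, which ethylene synthesis requires. The vial starts with about 2.7 mL, and a gram of root might use roughly 1 mL while releasing similar amounts of carbon dioxide. This could modestly alter both rates but is unlikely to create a twofold difference. Darkness and moist agar are benign for roots.

The value to report is about 0.65 nL/g fresh weight/h, calculated as (0.4 − 0.2) × 13 ÷ (1 × 4). This is the cyanide-induced increase in excised roots, averaged over four hours, from 0.65 nL/g/h in controls to 1.3 nL/g/h after treatment.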